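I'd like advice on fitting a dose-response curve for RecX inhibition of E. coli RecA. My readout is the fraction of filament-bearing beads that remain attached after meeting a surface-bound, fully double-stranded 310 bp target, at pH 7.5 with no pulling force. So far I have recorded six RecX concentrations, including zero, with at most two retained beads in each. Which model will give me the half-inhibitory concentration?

No model can yet, because your uninhibited reaction is already at the floor. Short blunt targets scarcely exchange under these conditions. Rebuild yours with a 236-nucleotide outgoing strand centered on the 310-nucleotide anchored strand, leaving two 37-nucleotide tails complementary to the invader, and gel-purify it. Stable capture should reach about 10–20% of encounters, with very little when RecA is omitted. Confirm both, since these expectations are not widely tested. Then repeat the titration and fit the background-subtracted efficiencies. Your estimate will describe inhibition on tailed targets, where exchange may start through annealing.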